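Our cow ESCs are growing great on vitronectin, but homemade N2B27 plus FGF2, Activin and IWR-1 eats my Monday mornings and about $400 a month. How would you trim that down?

I'd keep the recipe, batch the preparation and go after growth factor costs.

1. Freeze single-use supplement and factor aliquots every couple of months. Monday then becomes 15 minutes of adding them to basal medium for the week.
2. Get bulk quotes for Activin and FGF2, since milligram quantities are usually much cheaper per dose. Test each lot first.
3. Maintain only one or two wells per line at 2 mL per six-well-plate well, and freeze idle lines.
4. Try half your Activin concentration alongside the usual dose for three to five passages, comparing growth and SOX2 and OCT4 staining. Bank cells beforehand.

IWR-1 is cheap, but may be unnecessary on vitronectin, since it probably counters Wnt from feeders. Results vary between labs, so test withdrawal separately as in step 4, and check long-term stability, karyotype and differentiation before dropping it. Premixed N2B27 is worth testing if time matters most, though it usually costs more.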